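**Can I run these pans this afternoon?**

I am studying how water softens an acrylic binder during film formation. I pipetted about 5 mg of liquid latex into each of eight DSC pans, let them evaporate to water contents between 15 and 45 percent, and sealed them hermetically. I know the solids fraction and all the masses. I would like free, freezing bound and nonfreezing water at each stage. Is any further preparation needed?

Scan them as they are, keeping the lids sealed so that each retains its chosen water content.

Extra preparation matters when water has to enter an already dried film. Such films need about a week of immersion, because a prompt scan can underestimate bound water and miss its freezing peak. Your samples began as liquid latex, with water around the particles from the outset. Soaking would erase the drying stages you want to measure.

Use 5 °C/min between −60 and 60 °C, going up, down and up before quantifying the next descent. The sharp exotherm around −20 °C is free water, and any signal at about −40 to −50 °C is freezing bound water. Each heat divided by the crystallization enthalpy gives a mass. Say which enthalpy you chose.

Dry mass is initial latex mass times solids fraction, and total water is sealed sample mass minus that. Take away free water to get bound water, then take away freezing bound water to get nonfreezing water. Express each per gram of solids.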